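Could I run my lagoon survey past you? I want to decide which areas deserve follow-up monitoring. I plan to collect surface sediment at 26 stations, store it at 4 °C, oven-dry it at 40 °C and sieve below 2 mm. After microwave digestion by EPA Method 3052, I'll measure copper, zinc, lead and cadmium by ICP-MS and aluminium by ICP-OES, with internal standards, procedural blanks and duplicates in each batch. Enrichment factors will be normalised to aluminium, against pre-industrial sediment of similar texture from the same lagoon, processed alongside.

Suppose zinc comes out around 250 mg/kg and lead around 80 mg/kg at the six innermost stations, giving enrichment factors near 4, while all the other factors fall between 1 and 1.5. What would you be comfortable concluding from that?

The main analytical question is whether digestion could create a fourfold enrichment. A typical 0.25 g portion contains roughly 3 mmol of silicon, consuming about 18 mmol of HF, against roughly 80 mmol in the usual 3 mL, so acid should not run out. Aluminium can precipitate as fluorides, but recovery would have to fall to about a third or a quarter of the reference recovery, at the inner stations alone. That would also inflate the copper and cadmium factors, which remain at 1 to 1.5. None of these metals should volatilise at 40 °C or escape closed vessels.

Salt interference is also too small. At roughly 2,000-fold overall dilution, dissolved sediment contributes at most 0.05% solids, below the usual 0.2% tolerance. Zinc and lead would be about 125 and 40 µg/L, well above likely blanks and spectral overlaps. Even a residual bias of 10 to 20% is minor beside a 300% excess.

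The results would support real, moderate zinc and lead enrichment at the six innermost stations, probably from human inputs, over plausible backgrounds of roughly 60 and 20 mg/kg. Those stations deserve priority for monitoring, while the other results show little or no enrichment. Identifying the source or establishing biological harm would require follow-up work.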